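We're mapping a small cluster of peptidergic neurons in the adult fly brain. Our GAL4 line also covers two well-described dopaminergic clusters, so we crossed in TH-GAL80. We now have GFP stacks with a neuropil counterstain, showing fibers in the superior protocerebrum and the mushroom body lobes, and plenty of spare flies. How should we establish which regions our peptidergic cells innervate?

Start by finding out whether both dopaminergic clusters actually went dark. A GAL80 transgene can leave whole groups labeled even though they express the gene that supplied its promoter. If that happened here, you could report dopaminergic mushroom body fibers as peptidergic. I can't tell from the genotype, but you can check.

First, stain the parent line and the GAL80 combination for GFP, TH and your peptide. List all the parent's cell types, then record the labeled somata in every brain. Keep each cluster as a candidate until you see it without GFP. Success in one cluster doesn't establish success in the other.

If your targets are labeled alone, trace them directly. Otherwise, use the known single-cell anatomy of the surviving dopaminergic neurons to account for their fibers first. What remains is provisionally yours. This works only where the arbors are distinguishable, so give shared tracts no owner.

Finally, confirm the branches, especially their tips, with an independent, more restricted driver that you have also inspected for extra cells.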